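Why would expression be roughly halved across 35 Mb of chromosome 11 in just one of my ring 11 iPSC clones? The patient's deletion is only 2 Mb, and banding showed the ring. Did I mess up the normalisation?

My best bet is that the ring in that clone really has lost more material. Normalisation shifts a whole sample, so it wouldn't halve one continuous block. Rings can break and rejoin during division, and seeing one by banding doesn't establish that it is intact, especially if you banded an earlier passage.

The other possibility is a mixed culture containing differently rearranged rings or cells that have lost the ring. Simple ring loss would lower expression along all of chromosome 11, though, so it can't explain the block alone.

I'd check in this order:

1. Plot log2 expression against the sibling clones by position, using a running median of about 50 expressed genes. A step to about -1 extending inward from either end of the chromosome fits further loss at the ring junction. A shallower step suggests mosaicism.
2. Examine RNA-seq allele counts at SNPs that are heterozygous in the sibling clones, using sites with at least 20 reads and excluding imprinted genes, notably those at 11p15. Loss of one allele throughout the block strongly supports deletion and is independent of normalisation.
3. Run a SNP array on DNA from as near the RNA passage as possible to confirm and map the loss. Including an early freeze and the parental cells helps establish when it arose.
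4. If it looks mosaic, use FISH with a centromere 11 probe and one inside the block, scoring about 30 metaphases and 200 nuclei.

If both alleles are present and DNA copy number is normal, confirm that the DNA and RNA came from the same culture, then requantify all samples against one reference and annotation.

If the deletion is confirmed, leave this clone out of the main comparison, since it no longer represents the patient. Use a sibling clone or a retested earlier vial, and save a DNA pellet at every RNA harvest, because the other rings can change too.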